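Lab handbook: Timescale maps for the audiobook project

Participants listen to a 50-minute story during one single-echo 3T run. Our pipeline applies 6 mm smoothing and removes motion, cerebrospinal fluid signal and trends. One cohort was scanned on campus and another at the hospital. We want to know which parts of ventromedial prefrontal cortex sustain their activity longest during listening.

1. Save each voxel's mean before denoising, and divide it by the temporal standard deviation. You need this ratio, tSNR, because poor signal near the sinuses can act like slow noise and inflate timescales despite our cleanup.
2. Compute autocorrelation to 100 seconds, or until flat, to capture the tail.
3. Fit a·exp(−bt) + c and record the 0.1 crossing, ln[a/(0.1 − c)]/b. Flag c ≥ 0.1, since no crossing exists, and confirm with other thresholds.
4. Plot crossing time against tSNR. Findings vary between labs, so we must establish our own slope.
5. Always regress out tSNR within each cohort, because it may account for around half the map's variance.
6. Always correlate the campus and hospital residual maps. Agreement shows reproducible structure beyond tSNR, although anatomical artifacts can also repeat.
7. Compare regional medians with well-imaged sensory cortex, including in tSNR-matched voxels, because rankings are sturdier than seconds.
8. Vary smoothing and filtering, since either could change the relationship. Remember that filters also discard slow neural signal.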